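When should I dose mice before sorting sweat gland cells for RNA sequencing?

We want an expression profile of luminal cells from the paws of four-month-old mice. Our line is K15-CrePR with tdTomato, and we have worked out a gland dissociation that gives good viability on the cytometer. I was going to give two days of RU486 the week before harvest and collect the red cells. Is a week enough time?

Give the RU486 daily from postnatal day 5 through 9, then wait until four months to sort. The age at induction matters most here, because K15 seems to become active in both coil layers as glands mature. Even two days of adult treatment can mark myoepithelial cells, whose contractile transcripts would then enter your supposedly luminal profile. Approaching half of the cells with an active K15 promoter in mature glands may be basal, although their share among Cre-labeled cells could differ.

Pilot a dose suitable for pups and section some paws at day 22. Stain for K18 and smooth muscle actin, then use confocal stacks to calculate red myoepithelial cells divided by all red coil cells per mouse. Continue if that is close to zero and luminal labeling clearly exceeds vehicle controls. Otherwise, lower the early dose or validate another luminal driver.

Repeat the staining at four months, including separately housed vehicle litters to detect leak. Experience with this timing is mixed, so compare pup and adult induction with your own reporter before paying for libraries.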